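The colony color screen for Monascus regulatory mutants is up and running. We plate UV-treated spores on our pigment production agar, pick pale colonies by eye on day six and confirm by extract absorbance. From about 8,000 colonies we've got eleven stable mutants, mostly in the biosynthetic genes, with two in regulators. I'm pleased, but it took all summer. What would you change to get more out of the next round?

I'd replace picking by eye with plate imaging and collect darker and intermediate colonies too. Choosing the palest favors broken enzymes, while regulatory mutants often just shift pigment amount or timing.

Scan on days four, six and eight, scoring color against colony size in Fiji, with parental controls in each batch. Aim for roughly 10 percent UV survival, and confirm hits in 24-well plates.

Rich production agar can sometimes mask regulatory defects. To see whether yours does, screen one batch on a leaner agar where the parent still colors, then retest those hits on both.

Before sequencing, retest on a second nitrogen source or pH and run RT-qPCR on two pigment genes. Conditional color or a coordinated expression change points toward regulators.

If you can transform the strain, a pigment promoter driving GFP is worth building, since enzyme mutants should usually stay fluorescent. For a quicker start, mutagenize one of your regulatory mutants and pick colored suppressors, which stand out on crowded plates.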